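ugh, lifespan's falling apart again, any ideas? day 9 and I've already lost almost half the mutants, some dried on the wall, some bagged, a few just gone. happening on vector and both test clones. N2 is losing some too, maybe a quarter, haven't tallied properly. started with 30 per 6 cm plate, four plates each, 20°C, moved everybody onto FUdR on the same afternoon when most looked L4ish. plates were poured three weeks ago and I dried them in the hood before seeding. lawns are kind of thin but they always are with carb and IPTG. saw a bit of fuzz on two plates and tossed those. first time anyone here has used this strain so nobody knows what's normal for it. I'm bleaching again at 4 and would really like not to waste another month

My best bet is dry plates and too little food, since N2 is leaving too. For this round, pour fresh plates, dry only until surface moisture disappears, and seed the centers with 150 to 200 µL of 5 to 10 times concentrated culture. Induce overnight and add FUdR afterward, since it limits lawn growth. You can still bleach at 4, hatching overnight in M9 while you prepare plates.

The bagging points to staging or weak FUdR. Worms dosed late can carry embryos that still hatch, while those dosed early often rupture at the vulva. Hand-pick late L4s for each strain on its own schedule, and use fresh FUdR at about 50 µM. Check today's plates: larvae in both strains suggest weak FUdR, while bagging only in mutants suggests timing or an egg-laying defect. Watch 20 mutants without FUdR to learn what's normal.

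Start six plates of 30 per condition, keep them boxed, and check losses on day 3. If worms still climb, move them to plates ringed with palmitic acid (10 mg/mL in ethanol). Two fuzzy plates wouldn't worry me.

Keep the current run as a pilot. Tally dried, bagged and missing worms separately by strain and censor them, which will show how many extra mutants you need.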